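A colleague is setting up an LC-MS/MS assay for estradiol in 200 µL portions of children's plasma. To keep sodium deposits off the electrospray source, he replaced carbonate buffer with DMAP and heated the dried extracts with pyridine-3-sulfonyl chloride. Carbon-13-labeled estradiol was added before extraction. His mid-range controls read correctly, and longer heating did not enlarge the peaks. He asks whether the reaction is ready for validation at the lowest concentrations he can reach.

Reaching for DMAP is customary, but with this reagent it can give less than half the product obtained in carbonate, which more than doubles the quantification limit at constant noise. His controls read correctly because the labeled standard suffers the same loss. His plateau shows only that product has stopped accumulating.

The change that matters most is switching to quinuclidine, which can be expected to match carbonate. It is a stronger base and may deprotonate the phenol better, although that explanation is unproven. He should proceed as follows.

1. Add the sulfonyl chloride and quinuclidine free base in acetonitrile to the dried extract. Use enough base to neutralize the HCl released, plus another equivalent if the reagent is a hydrochloride.
2. Begin at 60 °C for 15 minutes. These are dansylation conditions and need confirming for his reagent.
3. Vary base concentration and time in replicate spiked extracts, and settle where the signal levels off.
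4. Derivatize equal amounts of estradiol in carbonate buffer as a benchmark. Desalt both sets identically to protect the source.
5. Calculate relative yield as 100 × (product area with quinuclidine)/(product area with buffer), aiming for about 100%. Use absolute areas, since internal standard ratios cancel the loss.
6. Infuse preformed derivative after the column while injecting a reaction blank. A dip at the derivative's retention time reveals ion suppression, which could be mistaken for poor conversion.
7. Divert early-eluting base to waste, and establish the quantification limit in plasma.

Matching the buffer does not prove complete conversion, so he should measure leftover estradiol if that matters. The evidence for this choice is narrow, and other analytes or bases need their own benchmark. DMAP remains useful with the activated aryl fluoride MPDNP-F, and it can promote dansylation when paired with N,N-diisopropylethylamine.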